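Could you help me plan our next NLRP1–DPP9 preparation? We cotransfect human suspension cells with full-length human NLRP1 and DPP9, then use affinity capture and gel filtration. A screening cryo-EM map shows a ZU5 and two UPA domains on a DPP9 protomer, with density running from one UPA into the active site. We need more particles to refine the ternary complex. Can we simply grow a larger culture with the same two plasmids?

Particles like yours arise when cells degrade the N-terminal portion of some autocleaved NLRP1 molecules. The liberated C-terminal fragment then joins DPP9 and a complete FIIND, placing its UPA N-terminus in the active site.

That supply fails when people express the isolated human FIIND in insect cells. The cleaved domain stays assembled, and a weak binary complex copurifies convincingly before dissociating during SEC–MALS. They need a separate source of UPA, such as a SUMO fusion. You use full-length protein, and your map already shows the second UPA in place, so you need no additional construct.

Go ahead as you proposed.

1. Scale up with the same plasmid ratio and harvest time.
2. Purify as before, leaving out void and aggregate fractions.
3. Freeze at the concentration that worked for screening.
4. Classify the particles and refine the ternary class, without assuming that both protomers are occupied.

Outcomes with this complex vary from lab to lab, so screen a grid from the larger batch for the second UPA before starting the long collection.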